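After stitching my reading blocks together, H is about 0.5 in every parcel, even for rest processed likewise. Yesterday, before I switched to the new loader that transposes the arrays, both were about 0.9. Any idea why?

My best bet is that the transpose has swapped time and parcels, so DFA is running across parcels or a later reshape is scrambling the samples. An H of 0.5 is what shuffled data give, and rest falling too points to the loader.

1. Print the array shape just before stitching and just before DFA. Check that block selection, concatenation and DFA all use the time axis, and that you get one H per parcel. If not, transpose back straight after loading.
2. If the shapes are right, look for a reshape used in place of a transpose, or a mismatch between C and Fortran ordering. Either can give the right dimensions with the values mixed up, so use a true transpose.
3. If the traces are intact, check whether the new loader also differences or prewhitens them, and turn that off.

The quickest test is to load one resting run both ways, skip stitching and overlay the same parcel's trace. They should be identical. If they are, repeat the comparison after stitching to find where they diverge.

Use the old loader until the new one reproduces yesterday's 0.9, and recompute anything saved since the switch. An assertion that the time axis matches the number of volumes will catch future swaps.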